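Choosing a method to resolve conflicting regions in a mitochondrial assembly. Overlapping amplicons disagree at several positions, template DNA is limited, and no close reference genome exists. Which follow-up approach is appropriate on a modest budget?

I'd use long-range PCR with new primers across the conflicting regions, followed by Sanger sequencing of both strands. It needs little DNA and no reference, and it avoids most nuclear mitochondrial copies (NUMTs), a common cause of disagreeing overlaps.

Before spending template, inspect the traces and trim primer sequences and poor read ends, which often removes the conflict. Translate coding regions with the appropriate mitochondrial code, since stops or frameshifts suggest a NUMT, and BLAST each amplicon separately to catch contamination.

For what remains, design primers from well-supported parts of your own assembly, outside both original amplicons where possible. Aim for 3 to 8 kb, using a long-range proofreading polymerase, 1 to 10 ng of template and about 30 cycles. Run two independent reactions and a blank, then sequence with internal primers 100 to 300 bases from each disputed site. The products also give you ample material for further reads. If they support one odd amplicon against its neighbours, recheck a distant region from the original extract too, since occasionally the rest of the assembly came from another sample.

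If there are many conflicts or repeats, send the long products for Nanopore amplicon sequencing, usually tens of dollars each, and check homopolymers by Sanger. If the DNA is degraded, low-input Illumina genome skimming with de novo assembly is better, though dearer, so reserve an aliquot now. Positions that stay mixed across independent primer sets may be heteroplasmic and should be reported with ambiguity codes.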